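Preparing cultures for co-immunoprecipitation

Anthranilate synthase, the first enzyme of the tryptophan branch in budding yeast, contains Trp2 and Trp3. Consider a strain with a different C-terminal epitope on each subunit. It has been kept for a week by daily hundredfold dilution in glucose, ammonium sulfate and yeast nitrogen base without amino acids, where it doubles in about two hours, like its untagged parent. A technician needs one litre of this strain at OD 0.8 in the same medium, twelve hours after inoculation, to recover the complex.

The usual approach is to calculate the inoculum from a known doubling time. Its weakness with double-tagged strains is that the figure is often borrowed from single-tagged parents or from growth in rich medium. Two tolerated tags in one enzyme assembly can together disable a pathway. C-terminal tags on Arg2 and Arg5,6 can do this even though precursor cleavage should leave Arg2's binding partner untagged, and the vulnerable pair can change with genotype.

Here, however, the doubling time belongs to the double-tagged strain itself, growing without tryptophan. Each hundredfold dilution requires log2(100), or about 6.6, doublings to regain the original density. A week of such transfers is far beyond the one or two doublings that stored nutrients might allow. The strain plainly makes enough tryptophan, and neither its medium nor its genotype will change. The ordinary procedure therefore applies.

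1. Grow a starter in the same medium to exponential phase, and measure its OD just before use.
2. Divide the available time by the doubling time. Twelve hours at two hours per doubling allows six doublings.
3. Calculate starting OD = target OD / 2^doublings. Here that is 0.8 / 64, or 0.0125.
4. Calculate starter volume = starting OD × final volume / starter OD. For a starter at OD 0.5, add 25 mL to 975 mL of warm medium.
5. Shake at the usual temperature in a flask large enough for good aeration. Grow a control lacking the bait epitope alongside it to reveal nonspecific binding to the beads.
6. Read the OD about two hours before the planned harvest, when it should be near 0.4, and adjust the timing if necessary.
7. Harvest at OD 0.8, lyse the cells in cold, nondenaturing buffer with protease inhibitors, and capture the bait. Probe the input and eluate for both epitopes.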